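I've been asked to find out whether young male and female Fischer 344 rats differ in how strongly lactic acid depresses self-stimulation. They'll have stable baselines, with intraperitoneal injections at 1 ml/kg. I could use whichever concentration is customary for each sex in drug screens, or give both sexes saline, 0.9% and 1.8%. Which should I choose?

The males will be heavier, but dosing per kilogram already allows for that.

Identical challenges make me pause, because unequal sensitivity can masquerade as unequal treatment benefit, or injure one group. Females can need only 1.8% to match the male fall in maximal rate at 5.4%, and thin evidence says that 5.4% can suppress them for two weeks or longer. Hence analgesic studies calibrate each sex and confirm recovery.

But sensitivity is the very thing I'm measuring, and matching the effects would erase it. Both concentrations are tolerable for females. Since labs' results are mixed, this experiment is the check we need. I'll give both sexes the same series and compare their changes in maximal rate and half-maximal frequency.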